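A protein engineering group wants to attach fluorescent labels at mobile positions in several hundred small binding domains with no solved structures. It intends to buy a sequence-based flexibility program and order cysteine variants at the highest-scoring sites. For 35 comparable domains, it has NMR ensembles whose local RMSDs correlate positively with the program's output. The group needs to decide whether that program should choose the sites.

The choice follows from how ensemble spread arises. Hydrogen bonds and dense restraints hold helices and strands in place, while loops usually have fewer of both. Write a residue's local RMSD as y = m(s) + e, where m(s) is the mean for its structural class and e is the remainder.

For a prediction x, cov(x, y) = cov(x, m(s)) + cov(x, e). The first term can be positive when the second is zero, even among ordered residues. The program could therefore correlate well while choosing no better than free software that locates loops.

To measure what class alone offers, set b = 1, 2 or 3 for predicted helix, strand or coil. Predictions are necessary because the targets lack structures. The spacing is arbitrary, so use Spearman correlation with ties averaged. Each domain then supplies d = ρ(x, y) − ρ(b, y).

Prefer the program if median d is positive and a Wilcoxon signed-rank test is significant. Otherwise, sample predicted loops. Order spare variants either way, since even structure-based correlations tentatively sit around 0.7, and spread does not prove motion.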